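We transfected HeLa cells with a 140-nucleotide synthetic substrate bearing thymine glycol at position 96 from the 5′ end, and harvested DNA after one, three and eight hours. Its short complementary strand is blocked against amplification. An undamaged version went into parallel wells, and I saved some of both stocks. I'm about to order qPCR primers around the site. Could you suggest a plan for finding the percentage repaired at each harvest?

Make the primer that binds the damaged strand end opposite position 95, with its second-to-last base, an A, opposite 96. A conventional primer stopping short lets enough polymerase through the lesion to mimic several percent repair, which could hide your earliest signal. Reaching one base past it strengthens discrimination to around five or six cycles.

Pair it with non-proofreading Taq, since a proofreading enzyme shrinks that separation to about one cycle.

The best endpoint is not established across sequences. Try ends opposite 97, 96, 95 and 94 on your two stocks, keeping the widest gap that leaves undamaged DNA amplifying efficiently. Start with 1 attomole to 1 femtomole, and use ten cycles descending from 64 to 60 °C followed by thirty at 60 °C.

Also amplify a lesion-free stretch of the same strand. At each harvest, take test Ct minus reference Ct, then subtract the undamaged version's value to get ΔΔCt. With f = 2^(−ΔΔCt), report 100(f − b)/(1 − b), where b is the damaged stock's f. Verify sensitivity with known mixtures, and compare harvests within one cell passage.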